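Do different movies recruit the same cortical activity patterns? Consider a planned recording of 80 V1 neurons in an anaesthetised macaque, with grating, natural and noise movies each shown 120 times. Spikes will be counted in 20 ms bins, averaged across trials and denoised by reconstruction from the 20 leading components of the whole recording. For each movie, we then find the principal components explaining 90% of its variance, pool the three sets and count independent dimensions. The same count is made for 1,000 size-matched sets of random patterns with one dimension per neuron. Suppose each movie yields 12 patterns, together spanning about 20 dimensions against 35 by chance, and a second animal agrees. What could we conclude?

Three sets of 12 patterns could span up to 36 dimensions, so finding only 20 looks like extensive sharing. The comparison is fair, however, only if the measured patterns were as free to differ as the random ones.

Here they were not. Denoising rebuilt every response from the same 20 components, so every pattern subsequently extracted lies within that 20-dimensional space. The pooled count cannot exceed 20, whatever the cortex does. The random patterns are drawn from all 80 dimensions, where 36 vectors are nearly independent and give a count of about 35. We need not even ask whether the circuit restricts the available patterns, because the analysis has already done so.

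Had we drawn the random sets within the same 20 dimensions, they too would have spanned about 20. Indeed, any two 12-dimensional subspaces of that space must share at least four dimensions. The second animal agrees because its data pass through the same ceiling, and 1,000 random draws merely make the wrong baseline precise.

We should repeat the analysis on the trial averages without the shared reconstruction, using split halves of the trials to identify reliable patterns. We could then compare how well one movie's patterns capture another's variance with how well they capture held-out trials of their own movie.

As it stands, 20 against 35 does not tell us whether the movies recruit the same patterns, since the denoising alone would produce that gap.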